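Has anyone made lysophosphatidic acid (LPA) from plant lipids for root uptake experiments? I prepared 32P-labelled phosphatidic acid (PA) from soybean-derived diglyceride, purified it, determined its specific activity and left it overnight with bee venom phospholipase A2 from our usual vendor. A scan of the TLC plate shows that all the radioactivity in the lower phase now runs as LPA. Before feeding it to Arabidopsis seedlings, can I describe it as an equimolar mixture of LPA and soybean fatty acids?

For now, call it crude LPA containing fatty acids and possibly monoglyceride. Your scanner detects only molecules that still carry phosphate. Commercial bee venom PLA2 can strip that group from some LPA, probably through phosphatase contamination. The radioactivity then ends up in the upper phase, and the resulting monoglyceride goes unseen onto your roots.

This has been observed qualitatively with a fluorescent ether analogue of PA, without isolating the responsible enzyme. How much happens with your lipid and lot is something you have to measure.

Repeat the reaction on a small scale, taking samples from early times through to overnight, and carry an enzyme-free tube along. PA with a backbone or sn-1 chain label is a useful addition because it lets you follow the dephosphorylated lipid.

Above all, keep the upper phase. Count it, the lower phase and the input. Upper-phase counts could be either LPA or inorganic phosphate, so separate them with a butanol re-extraction or chromatography. Then work out:

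f = (phosphate counts with enzyme − phosphate counts without enzyme) / input counts.

Assuming all PA became LPA first, the molar ratio of LPA to monoglyceride to fatty acid is (1 − f):f:1 before extraction. Your equimolar description needs f to be near zero, and also needs similar recovery of both lipids.

Then look for the monoglyceride itself. Your phospholipid solvent carries neutral lipids together near the front, so use another plate with hexane/diethyl ether/acetic acid at about 60:40:1. Spot monoglyceride, diglyceride and fatty acid references and spray with primuline. Newly formed diglyceride would suggest that PA is dephosphorylated too.

If monoglyceride accumulates, abandon the overnight incubation, lower the enzyme amount or switch to a purer product. For the seedlings, recover LPA from a preparative plate and verify it by staining, since treating control roots with fatty acid leaves monoglyceride effects untested.

Base your dose on a phosphate assay of that LPA, or on its counts divided by the PA's specific activity after decay correction. Losing some molecules does not alter the specific activity of the rest. If both free phosphate and monoglyceride turn out negligible, "LPA plus fatty acids" is fair.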